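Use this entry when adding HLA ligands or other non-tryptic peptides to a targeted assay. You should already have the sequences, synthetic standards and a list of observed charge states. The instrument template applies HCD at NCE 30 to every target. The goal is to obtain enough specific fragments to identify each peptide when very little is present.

1. Flag ions with more charges than Arg, Lys and His residues combined, ignoring the N-terminal amine. Their excess proton probably makes cleavage easy.
2. Pencil in the mid-teens for short, flagged 3+ ions, and 26 to 30 for unflagged ions. Losing one charge can raise the optimum by roughly ten units, though this is no fixed correction.
3. Keep that low estimate even when five fragments are required or precursor remains. Half the default can already produce several strong fragments, and the low twenties may destroy long ones.
4. Infuse standards with separate isolation windows, covering NCE 4 to 42 in increments of 2 with five randomized scans each. Narrower ranges can hide low optima.
5. Remove precursor-derived ions and fragments of one or two residues, because they say little about identity.
6. Average the repeats and select the energy where the fifth strongest fragment peaks in absolute intensity, because the weakest required fragment limits detection. Check for a decline in both directions.
7. Verify the dominant charge by LC-MS and save reference spectra at that energy. Remeasure on other instruments, since optima may shift.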